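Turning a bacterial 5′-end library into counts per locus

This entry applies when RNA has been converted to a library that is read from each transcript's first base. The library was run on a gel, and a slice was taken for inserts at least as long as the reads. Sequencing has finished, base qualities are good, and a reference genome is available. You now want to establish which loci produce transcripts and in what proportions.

A quick count from untrimmed end-to-end alignments can miss loci that yield short products. Short fragments can persist in the slice, leaving roughly half the reads with 3′ adapter.

Check your own reads for that adapter, trim only their 3′ ends, and align. Recover remaining reads by exactly matching successively shorter 5′ prefixes, down to about 14–16 nt. Tabulate starting bases by strand for full-length reads, for each adapter-confirmed insert length, and for other recovered reads. These groups can have different origins, so merging them may exaggerate productive transcription.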